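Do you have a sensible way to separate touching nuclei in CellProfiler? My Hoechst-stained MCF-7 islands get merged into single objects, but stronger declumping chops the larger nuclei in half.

I'd use Shape to distinguish clumped objects in IdentifyPrimaryObjects and set the smoothing manually. Intensity declumping often mistakes bright chromatin patches in large nuclei for separate centres.

Measure about 20 nuclei, then turn on advanced settings:

- Set the diameter range to include your largest real nuclei. If a typical one is 30 pixels across, try 18 to 55.
- Start with two-class Otsu thresholding. If the mask fills the gaps between neighbours, raise the correction factor to 1.1 to 1.2.
- Choose Shape for dividing lines too, or Intensity if dark seams are visible.
- Fill holes after both thresholding and declumping, because holes cause false splits with Shape.
- For 30-pixel nuclei, start with a smoothing filter of 10 and a minimum distance between maxima of 15 to 20. Raise that distance if nuclei split, and lower it if pairs merge.

Change one setting at a time in Test Mode, then check OverlayOutlines against hand counts in a few sparse and dense fields. Include treated wells if you have them, since nuclear size may change.

If the islands are so tight that there's no waist between nuclei, switch to the RunStarDist or RunCellpose plugin. StarDist's pretrained fluorescence model suits oval nuclei, while Cellpose is better for irregular ones. Both take some installing, but usually handle mixed sizes with much less tuning.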